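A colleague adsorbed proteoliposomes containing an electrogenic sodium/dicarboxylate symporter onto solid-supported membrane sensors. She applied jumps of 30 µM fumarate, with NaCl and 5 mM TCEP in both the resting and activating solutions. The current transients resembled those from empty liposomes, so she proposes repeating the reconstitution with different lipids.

She should test the solutions first. TCEP is a flexible tricarboxylate, and being larger than fumarate need not keep it out of the site. At 5 mM it could silence a healthy transporter, whatever the readout. Any abundant additive bearing the substrate's binding groups is suspect until cleared.

She can wash the sensors and repeat the jumps with no reductant, 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol, holding pH and cations constant. Sensitivity may differ between carriers, but current missing only in high TCEP would implicate the additive.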